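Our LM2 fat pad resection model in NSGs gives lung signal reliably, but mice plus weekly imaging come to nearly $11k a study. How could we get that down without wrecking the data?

I'd cut imaging first. Scan once after resection, once midway and at endpoint, five mice at a time, which should roughly halve that bill. Check beforehand by reanalysing an old study using only those time points.

If you only need final burden, use ex vivo lung imaging plus histology or human Alu qPCR. Keep weekly scans for questions about time to relapse.

For the mice, share one control group across concurrent arms, and resect at a consistent tumour size so that lower variance allows smaller groups. Ask about institutional NSG colonies, which often undercut vendors, though breeding your own only pays with steady demand.

I'd keep the strain, because LM2 generally metastasises less in nudes, and the extra animals could swallow the saving. In some models, though not all, a new host leaves deposits too small to image, so check imaging against lung histology in a pilot before any switch.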